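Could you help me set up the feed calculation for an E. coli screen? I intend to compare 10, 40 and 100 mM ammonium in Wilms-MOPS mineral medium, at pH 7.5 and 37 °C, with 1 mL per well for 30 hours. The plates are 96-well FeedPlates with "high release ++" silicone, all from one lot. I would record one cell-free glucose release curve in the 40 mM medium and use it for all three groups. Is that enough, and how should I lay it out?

Yes, one curve is enough. Ammonium becomes a concern with the standard silicone. In standard 96-well FeedPlates holding cell-free Wilms-MOPS at your pH and temperature, levels above roughly 20 mM cut measurable glucose delivery to about half the ammonium-free value. Your plates use high release ++, which is almost unaffected by ammonium, pH or osmolality in this medium, so your groups can share a calibration.

1. Prepare the 40 mM medium without cells, adding 0.2 g/L sodium azide to keep anything from growing. Azide is toxic, so handle it accordingly and keep it out of the culture wells.
2. Dispense 1 mL per well into a plate from your lot, allowing three separate wells for each sampling time. Sampling at 3, 6, 12, 24 and 30 hours takes fifteen wells.
3. Shake at 37 °C with the cover and settings you will use for the screen. Track evaporation by weighing.
4. Assay glucose at each time, and multiply concentration by the remaining volume to obtain milligrams per well.
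5. Fit the line m = v × t + m0. Here m is the glucose mass, t is elapsed time, v is the release rate and m0 is the early burst. Take both parameters from your own data. Your silicone has a larger burst than the standard one, so the standard plate's 0.9 mg intercept does not apply, and neither do its correction factors.
6. Run the cultures and confirm glucose limitation as you would in any fed-batch screen. After initial growth, residual glucose should be close to zero and oxygen transfer should settle on a low plateau.

For the endpoint, calculate the glucose supplied as v × 30 h + m0, and use that same value at 10, 40 and 100 mM ammonium.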